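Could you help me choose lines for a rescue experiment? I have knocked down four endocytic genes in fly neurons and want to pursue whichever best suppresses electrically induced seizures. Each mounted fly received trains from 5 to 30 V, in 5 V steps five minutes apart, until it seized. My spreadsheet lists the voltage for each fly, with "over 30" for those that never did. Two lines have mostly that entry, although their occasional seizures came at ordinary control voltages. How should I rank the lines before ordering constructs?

Test fresh flies on a ladder starting at 20 V, alongside your present schedule, before ranking anything. Weak trains can apparently protect a fly against later ones despite five-minute rests, and some genotypes gain more protection than others. An "over 30" fly might have seized at 20 V had that come first. Treating it as having a high threshold could send you after the wrong gene.

1. Pilot the high start to confirm that it lies comfortably above the voltages where your responders usually seize.
2. Randomly divide each knockdown and its matched control between 5, 10, 15, 20, 25, 30 V and 20, 25, 30 V.
3. Use 2 s trains of 0.1 ms pulses at 200 Hz, five minutes apart, and stop at the first seizure. Check giant fiber responses with single pulses so that failed preparations are not scored as resistant.
4. Take the fraction seizing as your main outcome, comparing knockdown with control in each arm by Fisher's exact test. List first-seizure voltages for low-start responders separately, as a selected subset. The other arm cannot resolve thresholds below 20 V.
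5. Calculate D as the knockdown-minus-control difference in the low arm minus that difference in the high arm. Its standard error is about √Σ[p(1−p)/n], using the four groups' fractions p and sizes n. With twenty flies per group, expect a 95% interval near ±40 percentage points.
6. Fit censored thresholds only where a genotype's fractions agree across arms. Where they differ, add a high-start group that first waits 15 minutes, to check the effect of time mounted.

Order constructs for lines that resist both schedules. Resistance confined to the low start suggests an effect of stimulation history. The evidence for this protection is thin and some strains show little of it, so judge each line individually.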